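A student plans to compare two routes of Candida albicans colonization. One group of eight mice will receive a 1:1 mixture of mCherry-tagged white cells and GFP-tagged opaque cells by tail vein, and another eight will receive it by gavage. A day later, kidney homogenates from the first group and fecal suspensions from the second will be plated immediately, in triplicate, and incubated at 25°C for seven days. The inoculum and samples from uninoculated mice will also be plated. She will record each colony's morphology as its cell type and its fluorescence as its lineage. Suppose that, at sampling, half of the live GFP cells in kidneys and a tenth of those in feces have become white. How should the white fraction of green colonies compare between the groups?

Your readout depends on each colony recording the state of its founding cell, so the first thing to consider is switching after sampling. Opaque cells convert to white at body temperature, but you are plating immediately and growing at 25°C, where both states are inherited stably. Spontaneous switching there is rare and mostly produces sectors, which you can score separately. To erase the contrast, nearly half of the opaque fecal cells would have to found wholly white colonies. Cells already committed to switching might add a little, but are unlikely to approach that, and the plated inoculum will show your baseline.

Unequal recovery is the other consideration. Opaque cells might survive homogenization or plating less well, inflating the white fraction. However, the underlying white-to-opaque odds are 1:1 in kidney and 1:9 in feces, so the bias would have to differ ninefold between sample types to cancel the difference. Ordinary handling is unlikely to do that. The poorer survival of opaque cells within the mouse is already included in your premise, which concerns live cells at sampling.

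You should therefore see roughly 50% white among green colonies from kidneys and roughly 10% from feces, about a fivefold difference. The mCherry cells do not enter that calculation, although they may dominate the plates, so choose dilutions that give enough separate green colonies. Report the result as the white fraction of the surviving opaque-derived lineage, since it reflects growth and survival in each site as well as switching.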